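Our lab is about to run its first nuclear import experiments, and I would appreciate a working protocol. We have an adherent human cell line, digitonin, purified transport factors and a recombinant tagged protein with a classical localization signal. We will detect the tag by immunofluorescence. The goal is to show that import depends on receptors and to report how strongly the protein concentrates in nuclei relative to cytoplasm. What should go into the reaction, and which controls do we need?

The ingredient you are most likely to leave out is 0.01% Triton X-100. Avoiding detergent seems prudent, but cargo can then coat what remains of the cytoplasm, making enrichment look poor. This small amount reduces the coating while allowing nuclei to concentrate cargo.

Permeabilize with digitonin and wash. Add transport buffer containing cargo, importin β1 and NTF2 at 1 µM each, importin α for your classical signal, 2 µM Ran, an energy-regenerating system and the accurately diluted Triton. Leave it for an hour at room temperature, wash, fix and score 30 or more cells per condition. Include reactions lacking receptors and lacking energy.

Experience with the additive is limited, so run it alongside no blocker and 10 mg/mL BSA, processing all three alike. That much BSA is a slightly weaker alternative, and the familiar 1 mg/mL may be insufficient.

Test the envelope on duplicate coverslips by staining for PARP with detergent-free solutions. Nuclei should be unlabelled unless deliberately opened with 0.25% Triton. Antibodies are about 150 kDa, so also try a dextran near your cargo's size. Adopt the cleanest condition that preserves the barrier.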